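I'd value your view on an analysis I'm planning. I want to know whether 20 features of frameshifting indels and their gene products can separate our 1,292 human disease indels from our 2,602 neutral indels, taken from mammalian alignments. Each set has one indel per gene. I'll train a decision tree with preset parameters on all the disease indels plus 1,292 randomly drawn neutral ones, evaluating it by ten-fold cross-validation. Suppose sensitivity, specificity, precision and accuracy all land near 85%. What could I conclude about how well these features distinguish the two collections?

Let's follow what each step does to the data. First we discard about half the neutral indels, so could we get a lucky draw? To change our conclusion, the draw would have to shift performance by many percentage points. But 1,292 randomly chosen examples represent a pool of 2,602 very well. The sampling error on accuracy across 2,584 cases is roughly 0.7 points, and even allowing for tree instability, another draw should move it by only a point or two.

Next we split into folds, which could let the tree recognise genes it has already seen. With one indel per gene in each set, there is little opportunity. A gene shared between sets carries opposite labels, which would tend to hurt performance. Preset parameters also mean we haven't tuned to the test folds.

Finally, balancing the classes sets the prevalence behind our precision. At the original proportions, the same sensitivity and specificity would give about 74% precision, so we should state the ratio used.

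We can conclude that these features distinguish the two collections well, classifying about 85% of held-out indels correctly against a chance level of 50%, with similar success in both classes. The random subsampling is very unlikely to alter that. Because the collections come from different sources, how much of the separation reflects pathogenicity itself is a further question, but the claim you asked about stands.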